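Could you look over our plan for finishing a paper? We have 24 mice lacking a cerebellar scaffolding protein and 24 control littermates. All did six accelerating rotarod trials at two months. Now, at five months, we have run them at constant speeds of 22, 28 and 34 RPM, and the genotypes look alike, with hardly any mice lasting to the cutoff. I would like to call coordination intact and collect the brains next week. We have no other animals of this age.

Before collecting tissue, give these mice two trials on a rod that reverses direction rapidly. Their six earlier trials may have taught the knockouts enough to hide a deficit at all three speeds. Training the controls equally does not prevent this, and three months may not erase it.

Repeat the constant-speed test that same week, so that ageing cannot explain a new difference. A deficit on reversals alone would suggest compensation, although the task's greater difficulty could also explain it. Matching performance on both would support intact coordination. Either way, state the earlier training in the sentence that reports your present result.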